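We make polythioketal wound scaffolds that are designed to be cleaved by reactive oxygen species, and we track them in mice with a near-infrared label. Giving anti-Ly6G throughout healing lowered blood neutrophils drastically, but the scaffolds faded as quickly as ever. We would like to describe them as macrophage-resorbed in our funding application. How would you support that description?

That description is premature, because the few neutrophils still reaching the wound might cleave your scaffold at almost its normal rate. First measure resorption in gp91phox-deficient and matched normal mice, which tests the oxidative burst directly. Then track scaffold signal and infiltrating cells after irradiation and stem cell transplantation. If resorption stalls without the burst and restarts with returning neutrophils, they probably matter, although macrophages remain possible contributors. This reasoning comes from limited work on hyaluronic acid, so leave the cell type unassigned until you have tested your polymer.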